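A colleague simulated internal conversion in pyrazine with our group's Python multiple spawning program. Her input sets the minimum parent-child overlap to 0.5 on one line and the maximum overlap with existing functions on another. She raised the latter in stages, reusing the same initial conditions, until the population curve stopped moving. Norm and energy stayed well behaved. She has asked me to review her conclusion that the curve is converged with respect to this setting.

Raising the redundancy limit is the usual way to admit more basis functions, and it fails when that number also sets how closely a child must resemble its parent. FMS90's omax does both jobs, so values near 0.9 can discard useful spawns and slow decay, and about 0.4 to 0.6 is advisable there. Her program has two independent inputs, however, and the parent requirement stayed at 0.5. Each increase therefore relaxed only the duplicate check. Her procedure is sound, and she can report convergence with respect to that limit as planned.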